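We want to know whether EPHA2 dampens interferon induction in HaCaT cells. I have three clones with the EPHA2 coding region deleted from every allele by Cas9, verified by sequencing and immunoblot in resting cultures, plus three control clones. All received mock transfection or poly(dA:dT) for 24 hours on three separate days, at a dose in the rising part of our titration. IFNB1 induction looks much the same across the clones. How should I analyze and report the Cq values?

Your clones lack the EPHA2 coding region on every allele, so their validation at rest still holds after stimulation. Loss of depletion is a concern with shRNA, where the gene is intact and a stimulus can bring its transcript back during the assay. Your cells have no template from which to restore EPHA2. You can go straight to the standard analysis without remeasuring it at harvest.

1. Check the melt curves and the no-template and no-reverse-transcriptase controls. IFNB1 has no introns, so genomic DNA can contribute signal. Confirm that the reference gene is steady across treatments.
2. Average the technical replicates, and calculate ΔCq = Cq_IFNB1 − Cq_reference for each clone, treatment and day.
3. Calculate log2 induction as ΔCq_mock − ΔCq_stimulated. If IFNB1 is undetectable in mock wells, compare stimulated ΔCq values directly, since an arbitrary baseline would distort the fold changes.
4. Average across days within each clone, then compare the three deletion clones with the three controls using Welch's t test. The clone is your unit of replication, and comparing log2 induction tests the genotype-by-stimulus interaction.
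5. Take the difference in mean log2 induction, deletion minus control, and raise 2 to that power to obtain the induction ratio. Convert its 95% confidence limits in the same way, and plot every clone.
6. Compare that interval with the smallest enhancement you would consider meaningful. If the upper limit falls below it, you have an informative negative result. If the interval is wide, add independent clones.

Your titration makes saturation an unlikely explanation. Provided the interval is narrow, report that deleting EPHA2 did not appreciably increase IFNB1 induction by poly(dA:dT) in HaCaT cells at this dose and time. Describe it as a response to poly(dA:dT), since that ligand can engage RIG-I as well as STING.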